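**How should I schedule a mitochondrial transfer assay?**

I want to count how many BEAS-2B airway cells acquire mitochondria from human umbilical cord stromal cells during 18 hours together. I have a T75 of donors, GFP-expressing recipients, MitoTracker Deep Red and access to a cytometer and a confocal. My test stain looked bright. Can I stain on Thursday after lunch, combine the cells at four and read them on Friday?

**Best answer:** Stain on Wednesday. Your donors need about a day in dye-free medium before they meet the airway cells. Even well-rinsed cells go on releasing MitoTracker, and an hour's rest may leave plenty to escape. It labels the recipients' own mitochondria, which the cytometer then scores as transfer.

On Wednesday, cover the attached donors with 10 mL complete medium containing 100 nM dye for 20 minutes at 37°C. Rinse well with PBS, then give five washes of 10 mL growth medium each. Add 12 mL dye-free medium and **return the flask to the incubator for 24 hours**. Overnight is the minimum, and you should use the same interval every time.

On Thursday, discard that medium, rinse with PBS, trypsinize, neutralize and spin. Wash the pellet twice with 10 mL medium, count, and add one donor per recipient.

In every experiment, also put stained and unstained donors in separate 0.4 µm inserts above recipients for all 18 hours. Testing the last rinse is no substitute, because it misses dye released later. On Friday, calculate:

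Background = % positive beneath stained donors − % positive beneath unstained donors.

You want a value near zero with no shift in median fluorescence. The 24-hour recommendation rests on imaging with one dye and a few cell types, and your cytometer may see fainter leakage. Try rests of 1, 6, 16 and 24 hours once, checking that donors remain bright, since division dilutes the label.

Finally, use that confocal, because waiting cannot rule out dye passing through cell contacts. Stacks should show distinct labeled mitochondria inside recipients, ideally moving in time-lapse images. An evenly stained network suggests leakage. Back up your central result with a mitochondrially targeted fluorescent protein in a color distinct from GFP.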